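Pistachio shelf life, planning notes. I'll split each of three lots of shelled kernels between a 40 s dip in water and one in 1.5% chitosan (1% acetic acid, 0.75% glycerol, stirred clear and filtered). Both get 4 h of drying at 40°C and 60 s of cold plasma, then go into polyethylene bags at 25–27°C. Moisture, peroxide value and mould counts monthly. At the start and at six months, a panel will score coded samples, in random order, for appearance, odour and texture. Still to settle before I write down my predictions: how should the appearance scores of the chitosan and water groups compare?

The first thing to consider is how much material the dip leaves behind. If kernels retain a few percent of their weight as liquid, the chitosan amounts to roughly a gram per kilogram or less, forming a film a few micrometres thick at most. Chitosan can yellow, and its amino groups can brown with sugars or aldehydes from oxidising oil. However, a film this thin would have to darken strongly to show against green flesh and purple-brown skin. Your solution is clear and filtered, and drying at 40°C followed by dry storage at room temperature is mild treatment. The glycerol may add a faint sheen, but there is too little to make the kernels look wet.

The acetic acid deserves separate thought, because your water control lacks it. Acid can turn chlorophyll into olive-coloured pheophytin and shift skin anthocyanins towards red. To move the scores, it would need to reach a substantial part of the visible pigment. Chitosan partly neutralises it, giving a pH of roughly 4.5, and 40 seconds allows little penetration into oily tissue. Much of the free acid then evaporates during drying. Slight dulling of exposed or broken faces is possible, but general discolouration is unlikely. Wetting, warming and plasma could also loosen skins or fade the surface, but both groups receive those steps and the same bags.

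I would predict similar appearance scores at the start, with no meaningful penalty from the coating. At six months, both groups will probably have dulled somewhat, and the chitosan group should score about the same as the water group or slightly better. A clear advantage is likely only if the controls develop visible mould or oxidative discolouration, which well-dried kernels may not. Any benefit should be easier to see in peroxide values and mould counts than in appearance.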